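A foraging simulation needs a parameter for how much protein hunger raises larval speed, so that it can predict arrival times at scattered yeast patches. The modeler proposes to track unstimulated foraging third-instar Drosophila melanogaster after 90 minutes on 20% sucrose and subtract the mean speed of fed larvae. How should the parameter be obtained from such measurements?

Sucrose removes protein but also roughly doubles drinking, so that subtraction likely includes thirst. Split one treated batch between fresh 20% sucrose and water for 15 minutes, rinsing identically. Call their speeds S and W, and that of equally handled fed larvae F. Then

S − F = (S − W) + (W − F).

Neither half receives protein. Assuming handling affects both equally, S − W reflects water balance or sugar load. Water restores roughly fed speed, leaving W − F near zero, although hunger might act together with thirst. Measure drinking too, and enter S − F as a sucrose-treatment effect, without assigning it to protein hunger.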